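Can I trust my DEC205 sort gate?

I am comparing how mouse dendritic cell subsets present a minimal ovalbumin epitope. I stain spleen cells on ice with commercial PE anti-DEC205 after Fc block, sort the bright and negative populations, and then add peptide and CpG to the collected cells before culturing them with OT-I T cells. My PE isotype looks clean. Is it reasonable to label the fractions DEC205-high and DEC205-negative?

The usual approach is to read brightness as receptor expression, and its weakness is that anything coupled to the antibody may also bind. An attached minimal epitope or phosphorothioate oligonucleotide can stain receptor-negative dendritic cells even on ice, which calls for competition with each free cargo. In your protocol, however, the antibody carries only PE, and the cells first meet peptide and CpG after sorting. Neither could have affected the gate. Set the boundary with a fluorescence-minus-one control, check purity after the sort, and label the fractions as you propose.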